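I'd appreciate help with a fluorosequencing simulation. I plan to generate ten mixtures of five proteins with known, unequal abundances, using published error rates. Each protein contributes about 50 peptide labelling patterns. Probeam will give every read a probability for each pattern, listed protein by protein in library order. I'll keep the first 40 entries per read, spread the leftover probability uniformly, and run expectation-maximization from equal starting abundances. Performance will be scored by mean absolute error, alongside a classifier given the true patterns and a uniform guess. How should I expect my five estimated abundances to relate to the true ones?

Follow one read through your pipeline. It leaves Probeam with probabilities for about 250 patterns, ordered by protein. Keeping its 40 most probable entries would lose little, because the probability usually concentrates on a few candidates. However, you are keeping the first 40 in library order, and with about 50 patterns per protein, all of those belong to protein 1.

A read from protein 3 might arrive confidently identified, but its informative entry is discarded and that probability is spread evenly over the remaining 210 or so patterns. It now looks essentially the same as a read from protein 2, 4 or 5. Expectation-maximization has no evidence with which to separate those four, so from equal starting values they stay equal, apart from small effects of differing pattern counts or weights.

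Protein 1 fares better. Roughly four fifths of its patterns retain their evidence, and the model can account for the remaining fifth, so its abundance should be approximately recoverable. That assumes you spread the leftover only over discarded entries. If you spread it over all 250, the other reads become uninformative even against protein 1, and its estimate will be driven towards 100%.

With the usual treatment of the leftover, expect protein 1 to be near its true value and the other four each to receive about a quarter of the remainder, whatever their real abundances. For example, true shares of 10, 40, 30, 15 and 5% would return roughly 10% followed by four values of 22.5%. Your mean absolute error may beat the uniform guess, disguising the failure, while remaining far worse than the classifier given the true patterns. Sort each read by probability and keep the top 40 with their original indices, or simply keep all 250. Shuffling the protein order should then leave the estimates unchanged.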